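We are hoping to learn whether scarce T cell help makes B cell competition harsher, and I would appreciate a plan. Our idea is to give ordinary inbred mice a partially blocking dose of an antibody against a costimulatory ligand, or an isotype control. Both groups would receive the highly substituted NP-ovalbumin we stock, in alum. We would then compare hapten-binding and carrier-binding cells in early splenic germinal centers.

Your most important choice is the number of haptens on the protein. Near 19 NP per ovalbumin, carrier binders account for less than about 2% of day 8 germinal center B cells, probably through an avidity advantage for their NP-specific rivals. With controls already so lopsided, harsher competition under blockade could go unseen.

1. Obtain NP9-OVA and NP3-OVA. The former favors the hapten while sparing a considerable carrier response, and the latter favors the carrier. Confirm that pattern with your lots in a few untreated animals.
2. Set up blockade and isotype groups for each conjugate, injecting 100 µg intraperitoneally in a 1:1 mixture with alum.
3. Stain day 8 splenocytes with NP-PE at 1:200 and freshly assembled OVA tetramers at 1:100 to 1:200.
4. Calculate both frequencies and their ratio for each animal. Track germinal center size too, since reducing help can shrink the response.

Leave the stock conjugate out of this experiment, and judge whether competition is harsher by whether blockade extends the leader's advantage under both lighter ones.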